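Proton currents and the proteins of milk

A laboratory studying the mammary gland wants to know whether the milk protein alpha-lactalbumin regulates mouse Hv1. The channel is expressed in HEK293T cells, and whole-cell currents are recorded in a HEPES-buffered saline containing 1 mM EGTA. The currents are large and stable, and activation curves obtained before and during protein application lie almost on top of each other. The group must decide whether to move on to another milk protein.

An Hv1 activation curve recorded in external chelator may already be shifted as far as an activator could take it. In HEK293T cells, millimolar EGTA or EDTA can lower the half-activation voltage (V½) by roughly 40 mV, leaving even albumin, a known activator, with nothing to add. Overlapping curves therefore cannot clear this candidate.

Repeat the recordings in 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, with no chelator or added divalent ions. At matched pH, measure V½ in plain bath, protein, 1 mM EGTA, and protein plus EGTA. Masking varies between preparations, so its size must be established for the mouse channel.

A shift that appears only without EGTA has two readings. The protein may remove inhibitory trace zinc, or it may act directly on gating that EGTA saturates. Separate these with a channel that binds zinc poorly, the counterpart of human H140A, where a response due to zinc removal should shrink. Then test S3–S4 loop mutants, and look for association by FRET against an unrelated protein of similar mass.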